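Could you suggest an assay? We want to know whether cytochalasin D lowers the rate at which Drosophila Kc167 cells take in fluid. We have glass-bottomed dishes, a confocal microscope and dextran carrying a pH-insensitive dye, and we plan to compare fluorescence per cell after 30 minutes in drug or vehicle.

Acid quenching is the usual worry, but your dye takes care of that. I'd think harder about getting a rate from a stored amount. Whatever slows departure leaves more behind, which passes for arrival. In uridine transport assays, for instance, a broad transporter blocker can raise the control signal, possibly by trapping uridine inside.

If your drug delays dextran release, you will underestimate any inhibition and might miss it entirely. For Kc167 cells that is only a suspicion. However, S2R+ cells expel about 40% of loaded dextran in 5 minutes, and Latrunculin A inhibits both exit and entry, so longer pulses hide an entry defect of over half.

Give 1–2 mg/mL dextran for just the last minute of treatment, and check that control uptake is linear around that time. Before believing a null, load untreated cells for 2 hours, wash, and follow release in drug and vehicle, sampling closely for 5 minutes.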